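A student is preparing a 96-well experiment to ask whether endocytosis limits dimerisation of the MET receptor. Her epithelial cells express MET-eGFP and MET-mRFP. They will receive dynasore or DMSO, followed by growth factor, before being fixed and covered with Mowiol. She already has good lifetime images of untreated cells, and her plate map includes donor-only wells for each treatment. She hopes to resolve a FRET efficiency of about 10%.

**1. What should she do before running the plate, and why?**

She should find out how much light the inhibitor contributes. Dynasore emits in both detection channels and can remain, dispersed in the Mowiol, despite fixation, permeabilisation, borohydride and rinsing. An eGFP lifetime near 2 ns can then appear to lose two thirds of its value.

She needs fully processed cell-free, untransfected and donor-only wells, each with dynasore or DMSO, imaged at her planned settings and delay. Haze between cells in the raw, unmasked images is a warning, as is a shortened donor-only lifetime. Evidence across doses and washing protocols is thin, so her own test matters.

**2. Why are her matched donor wells insufficient, and how much contamination is tolerable?**

The mean lifetime is roughly (1 − f)τcell + fτdrug, where f is the drug's photon fraction. Because f depends on expression and donor quenching, it does not cancel between wells. A biexponential fit may simply label the drug as bound donor.

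She can estimate f as drug-dependent counts in untransfected cells divided by total counts in expressing cells. With f = 0.15 and τdrug = 0.7 ns, a 2.0 ns donor reads about 1.8 ns, imitating her entire expected effect. The bias must be far smaller than that.

Otherwise she should use knockdown, dominant-negative dynamin or another inhibitor that passes these tests. Extra washes or background-decay fitting are unproven and must restore the DMSO donor-only lifetime. Wells dominated by drug light should be reported as unmeasurable.

**3. How should she calculate and verify the final result?**

Baselines can differ between rows, so each row needs donor-only wells. She calculates E = 1 − τDA/τD from that row's lifetimes with and without acceptor.

If possible, she excites eGFP with polarised light and obtains acceptor anisotropy from the parallel and perpendicular intensities: r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), where G corrects unequal detection. FRET lowers both r and lifetime, so a rise in r with a shorter lifetime suggests an artefact. She uses only the direction of that change. Finally, she confirms that MET internalisation really was blocked.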